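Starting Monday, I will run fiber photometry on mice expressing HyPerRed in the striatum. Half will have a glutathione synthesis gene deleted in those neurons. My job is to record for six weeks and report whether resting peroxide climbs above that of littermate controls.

The fiber collects background plus light from whatever sensor still works. Weeks of redox disruption might extinguish that sensor beyond normal fading, making stressed neurons look low in peroxide despite littermate controls. Evidence is slight and comes from flies, so I will check.

At each age, I will challenge slices from spare mice of both genotypes with peroxide, using sensorless tissue for background. I will compare only ages when both remain visible and responsive, counting dark samples as unmeasurable. At six weeks, 4-hydroxynonenal staining will assess lipid damage independently.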